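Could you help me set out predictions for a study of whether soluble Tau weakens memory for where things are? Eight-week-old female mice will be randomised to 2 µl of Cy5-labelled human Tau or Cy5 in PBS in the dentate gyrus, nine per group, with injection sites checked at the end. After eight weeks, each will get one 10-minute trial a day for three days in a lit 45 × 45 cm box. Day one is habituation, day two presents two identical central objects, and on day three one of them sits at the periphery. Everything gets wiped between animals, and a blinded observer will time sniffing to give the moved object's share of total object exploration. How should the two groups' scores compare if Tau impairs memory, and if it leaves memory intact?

Mice favour things that have changed, so an animal that remembers day two should spend more time sniffing the moved object. One that has forgotten has no such reason to prefer it.

Could Tau shift the score through mobility or anxiety instead? A general slowing reduces sniffing of both objects and largely cancels in the ratio. Anxiety could matter because the moved object is nearer the wall, but ordinary wall preference is shared by both groups, and the box will be familiar by day three. Extra anxiety would also tend to raise the Tau score, so it would not readily mimic forgetting. Distorting the comparison would take a substantial change in wall preference, which nothing here suggests and which would be visible during habituation.

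If Tau impairs memory, controls should favour the moved object, at roughly 0.6 to 0.7, while Tau mice should score lower, towards 0.5 or a little above given the pull of the wall. If memory is intact, both groups should favour the moved object to a similar degree.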